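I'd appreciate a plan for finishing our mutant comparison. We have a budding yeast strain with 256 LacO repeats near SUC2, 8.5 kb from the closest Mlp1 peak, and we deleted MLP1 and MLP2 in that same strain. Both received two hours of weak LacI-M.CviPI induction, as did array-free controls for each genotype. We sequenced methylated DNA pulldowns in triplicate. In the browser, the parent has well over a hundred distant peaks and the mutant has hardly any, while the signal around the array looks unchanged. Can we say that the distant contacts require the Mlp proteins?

Yes, provided the formal analysis agrees with the browser view. Placement can produce a sparse map when an array is within about 3 kb of a pore anchor, probably because it is held too still to meet much of the genome. Your array is 8.5 kb from the closest anchor and occupies the same position in both strains. That concern does not apply, and you can finish with the material you have.

1. Quantify all libraries over one shared set of nucleosome-depleted regions. The enzyme mainly labels accessible DNA, so arbitrary bins would weaken your signal.
2. Test each array strain against the array-free control of its own genotype. This keeps changes in background methylation from being read as changes in contacts. Use cutoffs of log2 fold change greater than 0.7 and adjusted P less than 0.05.
3. Separate the calls into local ones, within 30 kb of the array, and long-distance ones, which include everything farther away or on other chromosomes.
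4. Confirm numerically that local enrichment is similar in the two genotypes. That shows that the enzyme is still recruited and active in the mutant.
5. Compare the long-distance counts, and plot each parental partner's enrichment in both strains. A real loss should appear as a drop toward background, rather than as values that just miss the cutoff.
6. Calculate what proportion of parental partners carry Mlp1, and set it against the proportion for all nucleosome-depleted regions. Clear enrichment supports a connection to pores.
7. Assay several pairs by targeted 3C in both genotypes. Their absence from Hi-C or Micro-C maps would say little, because those assays usually miss such contacts.

If these checks hold, write that the distant contacts detected from this viewpoint depend on the Mlp proteins while local contacts persist. Give the 8.5 kb distance with the counts in your figure legend.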